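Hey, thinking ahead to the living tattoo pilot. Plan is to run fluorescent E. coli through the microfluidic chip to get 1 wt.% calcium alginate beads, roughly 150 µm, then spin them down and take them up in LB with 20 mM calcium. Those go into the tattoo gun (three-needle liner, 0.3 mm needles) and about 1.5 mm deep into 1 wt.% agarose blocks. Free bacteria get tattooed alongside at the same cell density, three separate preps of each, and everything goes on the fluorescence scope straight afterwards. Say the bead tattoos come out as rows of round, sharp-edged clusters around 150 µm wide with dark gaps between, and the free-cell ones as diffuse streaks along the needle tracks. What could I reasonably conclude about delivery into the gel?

You could reasonably conclude that the gun delivers beads into the agarose largely intact, and that encapsulation keeps the bacteria in discrete spots while free cells get smeared along the needle tracks.

The thing I'd have wondered about is whether such soft beads survive the needles, since 1 wt.% alginate could be squashed or torn and spill its cells. But the images you describe would answer that. Widespread rupture would give ragged fragments of mixed sizes with fluorescence smeared between them, much like your free-cell tattoos. Lasting deformation would give flattened or elongated shapes. Round, sharp-edged clusters at the original 150 µm, separated by dark gaps, are what whole beads look like, and there's no plausible way for spilled cells to regroup into that size and shape. An occasional broken bead, or one that squeezed through and sprang back, wouldn't change the conclusion.

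The comparison is also a fair one. The free cells go through the same gun into the same gel at the same density, so they show you how unconfined bacteria would look. Because you're imaging straight away, the clusters can't be colonies that grew in place, and seeing the same pattern in three separate preps would make a fluke unlikely.

I'd write it up as successful delivery of bead-encapsulated bacteria, with the cells still confined at the time of deposition, and go ahead with the next stage.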